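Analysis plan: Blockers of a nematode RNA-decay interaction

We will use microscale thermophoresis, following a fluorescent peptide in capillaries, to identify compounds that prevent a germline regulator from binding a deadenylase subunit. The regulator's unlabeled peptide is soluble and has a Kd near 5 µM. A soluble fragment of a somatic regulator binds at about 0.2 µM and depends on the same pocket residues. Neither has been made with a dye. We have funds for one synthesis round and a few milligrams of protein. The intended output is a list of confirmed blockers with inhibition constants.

The somatic fragment will carry the dye. Thermophoresis reports the tracer's bound fraction, so labeling the germline peptide would demand about twenty-five times more protein and make inhibitors look weaker. A dye could also make it insoluble. That risk is hard to predict and must be checked for any conjugate.

1. We will list all possible users of the pocket, checking shared key residues, interface mutations and interchangeable motifs, to confirm that the somatic fragment is the tightest candidate likely to stay soluble.

2. We will order it labeled, with its established boundaries, and order the germline peptide unlabeled. A labeled germline peptide is an optional extra.

3. We will check tracer recovery after centrifugation and inspect capillary traces for aggregation. We will then measure its Kd at the screening DMSO concentration, using a protein construct without segments that mask the pocket.

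4. Total protein will be P = Kd × f/(1 − f) + f × L, where L is total tracer and f is the bound fraction, set to 0.5. A Kd of 0.2 µM with 0.04 µM tracer would require 0.22 µM.

5. We will titrate unlabeled germline peptide to about 100 µM, twenty times its expected inhibition constant. Screening will proceed only if the signal moves sigmoidally toward the free-tracer value. This peptide will be the positive control in every run.

6. Because the IC50 overstates the inhibition constant Ki, we will fit the full equilibrium. For total competitor I, we will solve P = p + L × p/(Kd + p) + I × p/(Ki + p) for free protein p, and predict the signal from f = p/(Kd + p).

7. Calorimetry with unlabeled peptides will check the affinity ranking. Absolute values may differ severalfold, so working concentrations will come from our thermophoresis curve.

8. Hits must block the germline regulator in a pull-down. Displacement shows mutually exclusive binding without proving identical contacts. Hits may block both regulators, and germline-selective compounds may be missed.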